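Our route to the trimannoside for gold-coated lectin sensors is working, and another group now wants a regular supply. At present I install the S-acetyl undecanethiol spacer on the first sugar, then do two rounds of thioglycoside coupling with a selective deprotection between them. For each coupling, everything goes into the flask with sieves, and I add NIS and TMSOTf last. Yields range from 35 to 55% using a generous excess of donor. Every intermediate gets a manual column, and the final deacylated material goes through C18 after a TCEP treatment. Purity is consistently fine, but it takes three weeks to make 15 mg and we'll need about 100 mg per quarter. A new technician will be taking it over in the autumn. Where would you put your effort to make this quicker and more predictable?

I'd put the effort into the order of addition. NIS probably attacks your thioacetate as well as the donor, so try consuming the promoter before the acceptor goes in.

Stir the donor over sieves in DCM, cool to -78 °C, and add AgOTf (3 equivalents), then p-TolSCl (1.0, no excess). Once TLC shows no donor, add the acceptor (0.9), warm to -20 °C over an hour, and quench with DIPEA when it is consumed. Not every activated donor survives the wait, so pilot this on 50 mg, checking mass, anomeric configuration and the SAc singlet near 2.3 ppm.

If it does no better, try imidate donors, which need no NIS, or carry a bromoundecyl spacer through both couplings, then displace with potassium thioacetate (about 3 equivalents in DMF at room temperature). An undecenyl spacer is less suitable because the alkene also reacts with NIS.

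- Standardize the couplings. With the bromide, you can still premix. Start with 1.3 to 1.5 equivalents each of donor and recrystallized NIS, dry over sieves for 30 minutes before adding the NIS, and add 0.1 to 0.2 equivalents of TMSOTf from a fresh stock at about -20 °C.
- Make one large batch. A gram or two of protected trisaccharide should cover the year and keeps well frozen, so each quarter needs only deprotection and C18.
- Use prepacked flash cartridges with fixed gradients, and try a silica plug after the selective deprotection.

Ask whether the other group can use the disulfide, which also assembles on gold and would eliminate the TCEP step. Have the technician run one batch with you before autumn, keeping reference samples and TLC photographs.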